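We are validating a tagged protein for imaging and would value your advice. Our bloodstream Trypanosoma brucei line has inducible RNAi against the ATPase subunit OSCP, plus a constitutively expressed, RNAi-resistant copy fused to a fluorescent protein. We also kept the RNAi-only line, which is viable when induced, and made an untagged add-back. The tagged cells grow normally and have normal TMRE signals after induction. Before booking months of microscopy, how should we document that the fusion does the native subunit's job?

A poorly functioning fusion could pass both of your tests, because a small share of the usual FoF1-ATPase supports growth and dye uptake. You need a challenge that distinguishes good rescue from marginal rescue.

Use carboxyatractyloside to restrict ATP entry through the ADP/ATP carrier. Heavily depleted cells can become at least ten times more sensitive to it. With oligomycin, the whole gap between rescued and unrescued cells may be about twofold, and partial rescue would be lost within it. Using this to validate a tag extends a small body of knockdown evidence, so let your controls prove it.

Start by titrating both inhibitors against the RNAi-only and parental lines, induced and uninduced. Confirm that carboxyatractyloside gives the clearer separation relative to repeat measurements. Allow for concentrations up to the millimolar range, and make sure your budget and the compound's solubility permit that.

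Next, induce all four lines for roughly four days, verifying by immunoblot that native OSCP has fallen comparably in the three RNAi lines. Lay out ten doses in threefold steps, descending from a maximum chosen in the trial run. Keep the two induction states of each line on a single plate, and give each its own no-drug wells.

Measure viability with resazurin and compute EC50(uninduced)/EC50(induced) in independent repeats. Where the uninduced curve stays above half viability, state the ratio as a minimum. Use the variability of parental log ratios to decide what counts as a change.

The RNAi-only line should shift, and the untagged add-back should stay near one. If the fusion line shifts, suspect incomplete rescue and check its expression level, but do not convert the ratio into percent activity.

Finally, whatever the outcome, compare monomers and dimers by blue native immunoblot, probe for the carrier, and record ATP-driven safranin O responses after permeabilization. Book the microscope if the fusion matches the untagged add-back throughout.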